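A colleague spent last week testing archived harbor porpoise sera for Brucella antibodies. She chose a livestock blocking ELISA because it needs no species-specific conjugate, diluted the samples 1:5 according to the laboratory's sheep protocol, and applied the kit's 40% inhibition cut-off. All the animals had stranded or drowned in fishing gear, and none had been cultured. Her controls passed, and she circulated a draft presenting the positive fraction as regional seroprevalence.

The estimate may be too high. Serum this concentrated can give false positives in dolphins, and kit controls cannot exclude the same effect in porpoises. She should obtain sera from culture-confirmed porpoises and dozens of previously seronegative captive ones without wild contact or compatible illness, then test duplicates at 1:5, 1:10, 1:20 and 1:40. Of the dilutions free of false positives, she should adopt whichever retains the most confirmed cases. The tentative dolphin setting of 1:20 cannot simply be borrowed. Without reference sera, she must label her estimate unvalidated.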